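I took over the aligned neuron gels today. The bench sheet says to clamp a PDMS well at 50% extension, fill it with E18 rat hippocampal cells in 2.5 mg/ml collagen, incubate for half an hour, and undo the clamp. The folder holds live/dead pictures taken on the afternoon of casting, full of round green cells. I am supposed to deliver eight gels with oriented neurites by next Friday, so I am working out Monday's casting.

I need to undo that clamp sooner. Squeezing collagen that has already set can leave few neurons alive three days later, however round and green they look that afternoon. The same squeeze is tolerated when fibrils are just appearing, and it aligns them. On Monday I will wait about five minutes at room temperature, unclamp, and then incubate for 30 minutes at 37 °C. The latest safe moment is unknown, so I will not let the wait drift. Thursday's live/dead stain, beside an unstretched gel, will tell me whether they survived.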